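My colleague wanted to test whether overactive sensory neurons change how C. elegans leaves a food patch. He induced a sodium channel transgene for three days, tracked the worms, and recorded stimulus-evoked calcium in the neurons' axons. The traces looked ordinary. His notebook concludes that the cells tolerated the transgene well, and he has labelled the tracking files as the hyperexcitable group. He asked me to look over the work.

That label is premature. Given several days, neurites can regain ordinary calcium responses while electrical firing remains almost absent. He should record from the somata at the tracking age and compare spikes per injected current with equally induced, channel-free worms. Many worm neurons signal without spikes, so if his controls do, he should compare voltage responses instead. Should recording prove impractical, the fallback is mean cell-body ΔF/F, with non-responders included. This concern rests on one channel in one class of fly neuron, so the recordings must decide whether it applies in worms.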